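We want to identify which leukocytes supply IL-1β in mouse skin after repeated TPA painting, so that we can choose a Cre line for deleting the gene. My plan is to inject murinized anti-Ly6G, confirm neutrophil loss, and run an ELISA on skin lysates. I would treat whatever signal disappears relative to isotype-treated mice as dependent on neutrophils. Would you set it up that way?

I would also count monocytes, which can make IL-1β themselves. In TPA-painted mice, your antibody increases their blood numbers while clearing neutrophils, so your subtraction spans two changes.

Get bead-based counts of both populations, gated without Ly6G, from blood a day after each dose and from endpoint skin. If monocytes exceed inflamed isotype levels, repeat with the less efficient rat 1A8 and its isotype, verifying substantial skin depletion and unchanged monocytes. Prioritize the neutrophil Cre line if both regimens lower IL-1β. If they disagree or verification fails, test genetic neutropenia with those counts before ordering.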